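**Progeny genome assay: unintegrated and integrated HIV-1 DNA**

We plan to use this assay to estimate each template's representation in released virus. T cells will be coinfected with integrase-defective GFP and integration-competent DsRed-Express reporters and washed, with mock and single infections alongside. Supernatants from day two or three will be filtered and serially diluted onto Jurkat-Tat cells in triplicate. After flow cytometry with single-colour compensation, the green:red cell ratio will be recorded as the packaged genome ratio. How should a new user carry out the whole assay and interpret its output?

Each fluorescent indicator cell reports a delivered genome, so the ratio holds if both colours are detected with similar efficiency. Defective integrase could penalise green, but coinfected producers supply functional enzyme, and indicator Tat supports expression from DNA that remains unintegrated. A modest bias is more likely than a severalfold one. Particles containing both genomes usually yield one reporter, without an obvious colour preference. Residual inoculum matters only if it approaches the progeny titre, which the green-only control will reveal.

The assay is therefore suitable as an estimate. Under approved HIV containment, coinfect and wash the cells, then record the green, red and double-positive producer fractions at harvest. Filter the supernatants at 0.45 µm, dilute them onto Jurkat-Tat cells, and fix at about 48 hours, limiting secondary spread if either virus can replicate. Set gates with mock cells and compensation with single colours. Use dilutions where positives scale with input, roughly 1 to 10%, subtract background, and count double positives in both colours. A green:red ratio of 0.25 means that about 20% of transmissible genomes came from the integrase-defective template. This describes the whole culture, including red-only producers, rather than output per DNA molecule.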